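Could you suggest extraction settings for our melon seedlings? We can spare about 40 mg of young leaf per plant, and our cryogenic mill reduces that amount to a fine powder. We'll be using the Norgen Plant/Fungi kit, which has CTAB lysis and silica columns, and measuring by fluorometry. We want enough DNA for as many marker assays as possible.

Incomplete disruption is the first thing people fret about with small samples, but your mill takes care of it.

Scarce material does, however, invite you to turn every setting up. That can carry a process past its peak, where competing effects take away more than the extra effort supplies. When a DNA-bound protein is used as bait for its partners, for instance, adding bait can reduce the catch, possibly because some detaches and intercepts them in solution.

The setting you'll be tempted by is lysis temperature. DNA must stick to the silica as well as leave the cells, and heat may extract mucilage that interferes. That mechanism is uncertain, but the standard 65°C would probably cost you about 40% of your assays.

With this kit, young melon leaves yield more when lysed at room temperature. Add 500 µL Lysis Buffer L and 1 µL RNase A, vortex for 20 seconds, and incubate for ten minutes near 25°C with two or three inversions. Avoid a chilly bench, where CTAB can precipitate. Mix in 100 µL Binding Buffer I, hold on ice for five minutes, spin through the filter column for two minutes at 20,000 × g, and follow the remaining kit directions.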